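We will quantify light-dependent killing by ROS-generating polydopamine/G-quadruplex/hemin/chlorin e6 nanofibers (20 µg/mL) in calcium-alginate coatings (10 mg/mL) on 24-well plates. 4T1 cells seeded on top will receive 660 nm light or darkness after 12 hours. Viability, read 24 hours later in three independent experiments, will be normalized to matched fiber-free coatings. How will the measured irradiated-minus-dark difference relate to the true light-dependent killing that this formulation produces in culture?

Let's start with oxygen, since chlorin e6 needs it and we have put the fibers in a gel. At 10 mg/mL, alginate is about 99% water, with pores much larger than an oxygen molecule. Diffusion should be close to that in water, roughly 2 × 10⁻⁵ cm²/s. Oxygen then crosses 100 µm in a few seconds and a millimetre in several minutes, and the cells sit on the face nearest the supply. We begin with roughly 200 µM oxygen, against probably a few micromolar photosensitizer. Intense illumination could deplete oxygen locally, but that would also happen in unstirred medium. For the gel itself to mask activity, it would need to slow transport severalfold, which is unlikely at this concentration.

Next we compare reach. Singlet oxygen lasts a few microseconds and travels roughly 100–200 nm, so deeply buried fibers contribute little directly. Killing will depend on fibers at the surface, any photosensitizer that reaches cells during the 12 hours, and longer-lived products such as peroxide. This could make the coating much less potent than dispersed fibers. But the coating is the formulation we are testing, so that limitation belongs to its true performance.

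Finally, could the readout mislead us? Polydopamine and hemin can interfere with viability dyes, but the fibers are dilute, mostly immobilized and present in both arms, so a fixed background subtracts out. Cells attach weakly to alginate, so we should avoid washing them away, although that weakness is also shared by both arms. Fiber-free coatings given the same illumination account for effects of light alone.

We should therefore expect the irradiated-minus-dark difference to track this coating's true light-dependent killing, without a substantial systematic bias. It will be a negative viability difference, in percentage points of the matched control, applying to this light dose and the 24-hour endpoint.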